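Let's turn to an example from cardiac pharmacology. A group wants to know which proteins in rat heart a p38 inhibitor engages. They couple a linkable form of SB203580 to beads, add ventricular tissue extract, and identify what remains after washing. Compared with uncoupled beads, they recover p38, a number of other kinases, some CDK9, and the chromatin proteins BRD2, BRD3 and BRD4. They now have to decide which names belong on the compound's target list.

Put all three BRD proteins on that list provisionally, with the words "putative direct binder, probably through its bromodomains; indirect capture not excluded."

Why shouldn't you just say that BRD4 rode in on CDK9? The reason is that a molecule designed for an ATP site can also fit an acetyl-lysine pocket, and you can't rule that out by looking for a familiar mimic. Finding a partner kinase in the eluate doesn't tell you which protein was holding the bead.

Begin with what is known about the ligand. Linkable SB203580 enriches this trio, as do quite different compounds such as VI16743. Then ask which family members came down. Only BRD4, of these three, has the C-terminal motif that recruits CDK9-cyclin T, so enriched BRD2 and BRD3 point toward the bromodomains. Had those two been detectable in the extract but unenriched, with BRD4 alongside CDK9 and cyclin T, the passenger explanation would be reasonable.

Next, make sure that background means beads without ligand. An analogue that is dead against p38 may bind bromodomains perfectly well, and subtracting its proteins would throw away your finding.

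So far you have only enrichment, so now you compete. Set up one concentration series with soluble ligand, another with a BET bromodomain inhibitor, and a third with MgATP or a selective CDK9 inhibitor. The first shows specificity and nothing more, since whole complexes leave together. Direct binding predicts release in the second and retention in the third, even as CDK9 disappears. Indirect capture predicts a curve that follows CDK9 in the third.

If you want an affinity, correct for depletion by repeating the pulldown on the vehicle flow-through. Divide the second intensity by the first and multiply by the soluble ligand's EC50 to get the apparent Kd.

Finally, locate the site by mutating each pocket, which in human BRD4 means Y97A and Y390A. Take care with beads that grip both domains. A competitor that frees only one can look tens of times weaker than it is.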